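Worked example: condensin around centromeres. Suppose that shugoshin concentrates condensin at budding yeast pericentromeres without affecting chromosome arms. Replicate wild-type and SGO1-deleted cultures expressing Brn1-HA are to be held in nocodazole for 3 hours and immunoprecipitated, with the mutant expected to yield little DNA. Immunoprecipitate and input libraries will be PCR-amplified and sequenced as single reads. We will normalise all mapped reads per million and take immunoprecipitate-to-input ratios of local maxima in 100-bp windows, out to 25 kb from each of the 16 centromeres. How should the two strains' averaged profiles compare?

Per-million normalisation measures each region's share of a library, so it would hide a uniform loss of binding. Here the loss is local. The windows cover 800 kb, roughly 7% of the genome, leaving the unchanged remainder to anchor the scale. Amplifying scarce mutant DNA may produce duplicate reads that inflate individual maxima, but these spikes fall at scattered positions. Averaging 16 centromeres and replicates smooths them, perhaps lifting the baseline slightly without recreating a central peak.

The wild type should therefore show broad Brn1 enrichment around the centromere, declining with distance on both sides. The mutant profile should be markedly lower and flatter there, with the two curves approaching similar arm levels towards 25 kb.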